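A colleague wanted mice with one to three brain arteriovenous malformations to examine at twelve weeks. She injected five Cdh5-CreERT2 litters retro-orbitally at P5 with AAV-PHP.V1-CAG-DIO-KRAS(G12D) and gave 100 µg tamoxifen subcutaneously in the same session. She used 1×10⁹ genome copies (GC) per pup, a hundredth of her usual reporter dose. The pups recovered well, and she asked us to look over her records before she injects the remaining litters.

Her dose is about thirtyfold too high. Reporter doses aim for widespread transduction, but sparse lesions need only rare initiating events. Expect nearly 60 lesions per brain and reduced survival in the injected litters, which need close monitoring. She should work from the count she wants: dose ≈ mean lesions × 1.6×10⁷ GC. Two lesions therefore call for about 3×10⁷ GC, which lets mice reach adulthood. This rule rests on little data, so she should first pilot her lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, recording whole-brain counts and twelve-week survival.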